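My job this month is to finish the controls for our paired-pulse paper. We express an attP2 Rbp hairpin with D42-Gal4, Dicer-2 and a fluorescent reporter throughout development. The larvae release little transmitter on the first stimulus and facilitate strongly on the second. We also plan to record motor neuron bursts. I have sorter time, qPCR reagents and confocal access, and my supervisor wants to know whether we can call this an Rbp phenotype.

My first thought was to check Rbp and its predicted off-targets. But both checks could pass while other release proteins disappear. Rbp RNAi can cut unc-13 message roughly in half and leave synaptic Unc-13A nearly as low as unc-13 RNAi does. The partners have to be my main readouts.

1. I will assay Rbp and unc-13 first, then cac and Rim, adding stj if wells remain.

2. For the burst recordings, I will add Shaker, Shab, Hk, qvr and SKIP, which can also decline. Including eag will help reveal any general drop.

3. I will measure both reporter and Dicer-2 transcripts, because equal reporter expression does not guarantee equal Dicer-2.

4. I will sort control neurons with the same driver and transgenes and a non-targeting hairpin at attP2. Running the panel on unc-13 RNAi neurons will benchmark the loss and test reciprocity, which I cannot assume.

5. For every gene, I will raise its amplification factor per cycle to the power (control Ct − knockdown Ct). I will divide by the geometric mean of the equivalent values for αTub84B and EF1α, once I know they are stable. Variation between independent sorts will tell me how many I need to resolve a 30–50% reduction. I will set no rigid knockdown cutoff, since losing half a transcript can accompany losing most release.

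6. I will call a partner intact only if its confidence interval excludes a meaningful decrease. For those that drop, I will stain terminals and sum intensity inside each Brp-marked active zone.

7. Any partner loss means we report a combined perturbation. A non-overlapping hairpin or mutant will help distinguish coupling from off-target silencing. Separating contributions will require restoring the partner or finding a perturbation that spares it.

The evidence for this coupling comes from one neuron class and lacks rescue, and its mechanism is unknown. My own panel must decide what we claim.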